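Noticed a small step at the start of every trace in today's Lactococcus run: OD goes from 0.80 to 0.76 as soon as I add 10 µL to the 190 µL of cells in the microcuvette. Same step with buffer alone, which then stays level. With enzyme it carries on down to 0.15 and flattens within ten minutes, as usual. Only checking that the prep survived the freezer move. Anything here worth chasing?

No, there's nothing to chase. Adding 10 µL to 190 µL dilutes the cells by 5%, and 0.80 × 0.95 is exactly 0.76. The level buffer trace shows that the cells aren't lysing on their own, and the usual drop to 0.15 shows that your prep survived the move. If you calculate a rate or percent reduction, just use 0.76 as the starting value.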